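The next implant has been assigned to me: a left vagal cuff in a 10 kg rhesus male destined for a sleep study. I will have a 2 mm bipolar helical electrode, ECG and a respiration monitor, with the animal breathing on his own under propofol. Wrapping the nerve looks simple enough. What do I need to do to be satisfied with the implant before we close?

I should separate the sympathetic trunk from the vagus before cuffing. On the left in rhesus monkeys it usually runs alongside and sometimes merges, so simply wrapping what I see could catch both. That seems able to raise heart rate, although the evidence is slight. I'll trace the trunk, open the shared sheath only if the nerves are merged, and keep the trunk outside every coil. With 30-second trains, I expect slower breathing from about 1 mA and hardly any cardiac change. If his pulse climbs, I'll check for enclosed sympathetic tissue, reseat and retest.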